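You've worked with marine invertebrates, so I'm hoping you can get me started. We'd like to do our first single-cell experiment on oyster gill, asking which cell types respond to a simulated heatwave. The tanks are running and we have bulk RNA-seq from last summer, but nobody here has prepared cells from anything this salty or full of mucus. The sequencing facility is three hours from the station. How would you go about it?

I'd freeze gill at the station and run single-nucleus RNA-seq. That solves transport, avoids putting marine cells into low-salt reagents, and stops digestion from mimicking your heat shock response.

1. Practise on spare oysters first. Rinse gills in filtered seawater at tank temperature, blot off mucus and snap-freeze several 30 to 50 mg pieces each. Ship on dry ice.
2. At the facility, Dounce on ice in nuclei buffer, starting with 0.1% NP-40 and 0.2 to 1 U/µl RNase inhibitor for five minutes. Strain at 70 then 40 µm, and clear remaining mucus through sucrose or iodixanol.
3. Look for intact, single nuclei with DAPI, then sequence one or two pilot libraries. Check mapping, since oysters are highly polymorphic and incomplete 3′ annotations lose counts.
4. For the experiment, aim for six oysters per condition across at least three tanks each, with 5,000 nuclei per animal and 30,000 reads per nucleus. Mix conditions within processing batches.
5. Compare pseudobulk counts within cell types, accounting for tank. Use last summer's data to guide timing and check the response.

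If nuclei disappoint, try ACME, which fixes cells while dissociating them and allows frozen storage. Either way, fix some neighbouring gill for in situ hybridisation, because oyster markers are sparse and you'll need help naming clusters.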